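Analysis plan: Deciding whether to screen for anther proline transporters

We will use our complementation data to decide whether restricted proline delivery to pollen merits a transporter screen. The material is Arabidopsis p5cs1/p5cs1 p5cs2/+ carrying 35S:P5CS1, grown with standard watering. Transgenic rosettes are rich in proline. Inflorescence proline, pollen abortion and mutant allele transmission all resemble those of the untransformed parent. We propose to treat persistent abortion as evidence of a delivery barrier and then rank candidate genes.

Inflorescence proline is at the mutant level, which suggests silencing at flowering and leaves delivery untested. Discarding these lines could leave none. Before ranking genes, we will water with 100 mM NaCl twice weekly from flowering onset until the experiment ends. Wild type, mutant and transgenics will each be grown with and without salt. Evidence for this regime is limited, so salted transgenics must clearly exceed salted mutants in floral proline and approach unstressed wild type, while salted wild-type pollen stays normal. Only then will persistent abortion count toward launching the screen.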